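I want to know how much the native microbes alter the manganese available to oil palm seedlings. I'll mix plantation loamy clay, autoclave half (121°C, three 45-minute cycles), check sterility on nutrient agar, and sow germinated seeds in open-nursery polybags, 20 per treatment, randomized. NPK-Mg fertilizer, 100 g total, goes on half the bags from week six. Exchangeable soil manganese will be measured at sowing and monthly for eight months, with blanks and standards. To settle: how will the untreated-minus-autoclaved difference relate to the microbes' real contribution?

Imagine finishing with clean sterility plates, good standards and a large treatment difference that is nevertheless wrong. The step those checks cannot see is the autoclaving itself. Hot, moist soil releases organic compounds that reduce manganese oxides to exchangeable Mn(II), often raising that pool severalfold. Three cycles on a loamy clay make this very likely, and the release could easily match or exceed the microbial effect. Your assay would measure it faithfully.

The bags also won't stay sterile. Rain, dust and seeds will recolonize them within days to weeks, so most of your eight months will compare different communities. Meanwhile, the manganese pulse may take weeks to months to fade through reoxidation, leaching and uptake, so subtracting the sowing values won't remove it.

Expect untreated minus autoclaved to be biased negative, most strongly early on. It will suggest that microbes lower manganese availability, exaggerating any real decrease or hiding a real increase. Your sowing samples will show the size of the initial artefact. To estimate the microbial contribution, compare autoclaved soil given a small live native inoculum with autoclaved soil given the same inoculum sterilized, under cover with sterile water. Gamma irradiation, if available, would generally disturb the manganese less.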